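How far can a number travel from the material it was measured on? With human serum, one transporter accounts for a substantial share of the cholesterol released by stimulated immune cells. Expect that share with mouse serum and you will be severalfold too high, possibly because the transporter's favourite acceptor is scarcer there.

Or consider sequencing a bird virus grown in chicken cells. A culture-adapted strain yields plenty of viral reads after simple cleanup, perhaps thanks to its higher titre. Field isolates yield mostly host reads, so a run budgeted on the adapted strain falls short.

Both forecasts inherit the advantages of their reference material, and bestow them on samples that lack them.

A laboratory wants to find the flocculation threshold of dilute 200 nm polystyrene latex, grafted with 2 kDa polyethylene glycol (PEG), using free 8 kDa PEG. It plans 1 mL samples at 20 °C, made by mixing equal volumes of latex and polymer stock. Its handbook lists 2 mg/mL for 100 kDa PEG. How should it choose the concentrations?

The handbook entry is this laboratory's human serum, a reference from the more effective class. Extrapolations stay too near it: a hard-sphere calculation suggests 3 mg/mL, and scaling by the concentration at which coils overlap suggests about 15. A series around either would probably stay dispersed throughout, revealing no threshold.

The parallels share no chemistry with latex and cannot supply the correction. For these beads, 2–8 kDa PEG requires 40–50 times the long-chain mass concentration, or about 80–100 mg/mL. The evidence is slight, and the idea that small coils infiltrate the graft is untested, so use the factor only to place the range. From a 300 mg/mL stock, prepare final concentrations of 0, 40, 60, 80, 100, 125 and 150 mg/mL at the working latex concentration. Score rapid separation and sediment, and add finer steps around the lowest positive.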